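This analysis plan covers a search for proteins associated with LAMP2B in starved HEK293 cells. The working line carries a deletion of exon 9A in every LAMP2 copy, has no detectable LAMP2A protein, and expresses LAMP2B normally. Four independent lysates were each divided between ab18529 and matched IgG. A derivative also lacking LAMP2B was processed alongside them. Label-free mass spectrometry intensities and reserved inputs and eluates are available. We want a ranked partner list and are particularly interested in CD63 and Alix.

A hasty list would count every detected protein as a partner, including those that stick to beads or bind the antibody itself. The IgG and LAMP2B-null samples address these ordinary sources of background.

In cells expressing LAMP2A, there would be a further concern. The antibody ab18529 can recover that isoform, so weak CD63 or Alix signals could be wrongly credited to LAMP2B. Our line makes no LAMP2A, so none can carry partners onto the beads. We will therefore use a standard enrichment analysis, without a parallel anti-LAMP2A pulldown.

1. We will filter identifications to a 1% false discovery rate and remove decoys and common contaminants.
2. We will confirm that LAMP2 is enriched in each ab18529 pulldown from the working line, and inspect agreement between replicates.
3. We will log2-transform intensities and retain proteins quantified in at least three of those four pulldowns. Proteins never detected in controls will be listed separately, because their fold changes cannot be measured.
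4. For each protein, we will subtract the mean control log2 intensity from the mean pulldown log2 intensity, separately for IgG and for the LAMP2B-null derivative.
5. We will apply moderated t-tests, pairing samples that share a lysate. Hits must show at least twofold enrichment and a Benjamini-Hochberg adjusted p-value below 0.05 against both controls, and will be ranked by the smaller enrichment.
6. We will blot the reserved eluates for leading hits, and check the inputs to ensure that loss from the null pulldown does not merely reflect lost expression.

CD63 and Alix will face the same criteria as every other protein. Those that pass will be reported as co-precipitating with LAMP2B in this line under starvation. The report will state the genotype and will not claim direct binding.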